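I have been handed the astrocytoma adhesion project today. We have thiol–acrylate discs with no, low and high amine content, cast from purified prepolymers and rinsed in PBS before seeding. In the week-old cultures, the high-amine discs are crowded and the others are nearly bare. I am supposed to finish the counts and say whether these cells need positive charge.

My first instinct is to plot density against charge and say yes. But purified prepolymers don't guarantee clean gels. Rinsed discs can suppress colonization, probably through leachable residues, and strong charge can mask that. I'll split every formulation, including neutral, dialyze half the cured discs against water for several days, disinfect both halves alike and seed them together. Then I'll compare cationic-to-neutral density ratios. Even a tenfold gap could vanish, though the evidence is narrow. If neutral discs catch up after dialysis, these cells don't need a cationic network.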